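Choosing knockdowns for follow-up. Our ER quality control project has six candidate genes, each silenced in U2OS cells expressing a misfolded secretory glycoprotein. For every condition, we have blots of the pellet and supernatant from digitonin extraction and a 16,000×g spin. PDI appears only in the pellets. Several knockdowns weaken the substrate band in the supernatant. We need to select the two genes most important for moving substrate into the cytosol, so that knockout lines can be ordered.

Postpone the ranking. These supernatants retain transport vesicles, which PDI can miss, so a knockdown that reduces ER export could imitate one that blocks retrotranslocation. Each existing band is only an upper bound on free substrate extracted.

1. Prepare fresh extracts for every condition, saving the 16,000×g pellet and some supernatant, so that all material is accounted for.
2. Centrifuge the remaining supernatant at 100,000×g for 30 minutes at 4°C. This matters most, because it removes the vesicles.
3. Blot all fractions. Hsp90 without PDI, BiP or the vesicle marker ERGIC-53 shows that the final supernatant is clean.
4. Digest portions of both supernatants with 0.3 mg/ml trypsin for one hour at 4°C, with and without Triton X-100. Enclosed substrate disappears only with detergent.
5. Correct for cell equivalents and rank by the fall in final supernatant / (final supernatant + both pellets). The vesicle contribution may differ between knockdowns, so no shared correction will do.
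6. Confirm signal peptide cleavage or glycan addition and removal, because substrate that never entered the ER is also cytosolic.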